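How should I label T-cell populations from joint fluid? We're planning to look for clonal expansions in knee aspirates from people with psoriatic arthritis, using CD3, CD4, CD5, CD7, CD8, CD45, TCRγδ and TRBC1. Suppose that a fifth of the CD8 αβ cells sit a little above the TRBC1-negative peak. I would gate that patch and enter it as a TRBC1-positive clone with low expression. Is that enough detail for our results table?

That entry could be wrong about both the clone and its isoform. TRBC1 used alone can give spurious dim subsets in mature human T-cells, including benign ones, which is reason to check your joint-fluid cells. Even among neoplasms, TRBC1-dim cases are more often TRBC2-restricted. Your patch also looks uniform simply because you selected it by intensity.

Put anti-TRBC2 in the tube, and titrate until normal blood gives two clean populations. Aim for 100,000 cells, with no fewer than 200 in each subset. Find the suspect population through its other markers, such as altered CD5 or CD7, and only then plot the isoforms against each other.

Divide TRBC2-positive events by TRBC1-positive events. Enter "TRBC1-restricted" below 0.18, "TRBC2-restricted" above 5.7, and "polytypic" in between. If both signals are weak or absent, exclude γδ and NK cells and repeat both stains cytoplasmically.

If nothing except TRBC1 distinguishes your patch, enter "indeterminate", and use Vβ analysis or TCR gene rearrangement testing for the aspirates where you need an answer.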